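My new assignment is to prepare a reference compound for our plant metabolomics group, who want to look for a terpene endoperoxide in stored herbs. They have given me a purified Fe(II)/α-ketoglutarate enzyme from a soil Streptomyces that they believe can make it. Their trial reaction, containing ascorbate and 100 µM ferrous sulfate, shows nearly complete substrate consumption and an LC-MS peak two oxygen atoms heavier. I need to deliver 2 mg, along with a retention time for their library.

Before scaling anything, I must run this reaction with no iron supplement. Unbound Fe(II), recycled by ascorbate, can convert an endoperoxide into something with the same formula. Their peak could therefore put the wrong retention time into the library.

I will confirm that the purification avoided chelators, since I am counting on retained metal. My pilot will contain 250 µM terpene, 10 µM enzyme, 4 mM ascorbate and 2.5 mM α-ketoglutarate in 50 mM Tris-HCl at pH 7.5, beside a duplicate with 100 µM FeSO₄. I will sample into plain methanol over 2.5 hours at 30 °C and overlay the traces for the 31.990 Da gain.

If the products match, their recipe stands. If iron substitutes a different peak, I will scale up without it, even at lower conversion. If nothing forms without iron, I will preload the protein and desalt it.

The precedent is slight and may not extend to this bacterial enzyme, so I will challenge some purified product with just Fe(II) and ascorbate. I also want NMR and hydrogenolysis evidence before labeling the vial.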